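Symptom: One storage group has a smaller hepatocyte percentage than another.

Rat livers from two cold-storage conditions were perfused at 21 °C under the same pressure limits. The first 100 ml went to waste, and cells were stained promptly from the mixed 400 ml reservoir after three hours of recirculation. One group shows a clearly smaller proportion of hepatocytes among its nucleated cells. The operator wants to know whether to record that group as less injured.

Take the ranking at face value, and record the group with the smaller percentage as less injured. A low value is deceptive when it comes from the first effluent, since livers with severe cold injury release intact hepatocytes late and can initially read below moderately injured ones. These samples came from the mixed reservoir after three hours, so the late cells are already included. There is no reason to reverse the interpretation or collect another fraction.

Finish the comparison in the ordinary way. For each liver, divide the number of ASGR1-positive cells negative for CD45 and SE1 by the number of whole nucleated cells, and multiply by 100. Show the individual values and group averages, with absolute counts to reveal any difference in total shedding. Make the routine check that the lower-scoring group also leaks less aspartate aminotransferase, makes more bile and takes up more oxygen.

Word the conclusion as a difference between groups. The measure rests on limited evidence and cannot establish that a particular liver would survive transplantation.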